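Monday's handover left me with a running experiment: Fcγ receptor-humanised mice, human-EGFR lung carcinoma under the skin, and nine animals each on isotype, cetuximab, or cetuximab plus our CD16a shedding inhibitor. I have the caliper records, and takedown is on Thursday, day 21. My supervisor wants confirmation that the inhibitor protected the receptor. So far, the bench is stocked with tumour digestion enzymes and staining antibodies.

Suppose Thursday's tumours show less CD16a with the combination. Could I call the inhibitor inactive? No, because infiltrating NK cells and macrophages can look like that when treatment works. Staining also depends on receptor synthesis and uptake, which probably change in the tumour.

So I need anticoagulant tubes. Circulating NK cells are where cetuximab strips CD16a and an effective inhibitor preserves it, and they will carry my conclusion. Monocytes in the same tubes may have no loss to reverse.

Before then, I must check that our CD16 clone still binds with inhibitor present. On the day, I'll lyse red cells, stain straight away on ice, exclude myeloid cells and select live CD45⁺CD3⁻NK1.1⁺ singlets. CD16 stays out of that definition, or I'd discard the very cells that shed it. Each mouse gets a percentage positive, judged against fluorescence-minus-one.

I need cetuximab below isotype first, and then combination above cetuximab. This pattern hasn't been widely tested, so if it's ambiguous, I'll check whether the inhibitor keeps CD16a on PMA-stimulated NK cells and out of their supernatant.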